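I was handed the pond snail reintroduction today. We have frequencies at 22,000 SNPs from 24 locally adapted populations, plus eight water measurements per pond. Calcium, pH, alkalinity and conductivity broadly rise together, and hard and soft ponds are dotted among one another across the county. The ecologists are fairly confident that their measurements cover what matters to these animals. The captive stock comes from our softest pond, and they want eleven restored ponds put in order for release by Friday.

What catches my eye is that four chemistry variables move together, and I have only 24 ponds with which to tell their effects apart. I want a geometric genomic offset, which weights environmental differences by their genetic effects, so everything depends on estimating those effects well.

My habit would be to put all eight variables into one latent factor mixed model. Here it would divide the effect of hardness erratically among the four, and squaring those errors would probably inflate some ponds' offsets more than others. In a patchwork like this, I could do worse than by ignoring the genetics altogether.

Since the real drivers are probably in the spreadsheet, I will fit one model per variable. I will be counting hardness several times over, but I expect that to disturb the order less than unstable coefficients would.

First I will standardize the measurements into X and apply the same means and standard deviations to the restored ponds. Next I will choose K, the number of latent factors, from a genetic PCA. Every SNP passing quality and frequency filters stays in the frequency matrix Y, since picking outliers offers no dependable gain. With LEA loaded, I will run this line.

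`B <- sapply(1:8, function(k) lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B)`

For each restored pond, I will take its scaled difference d from the source and calculate `mean((B %*% d)^2)`. That equals dᵀBᵀBd/L for L SNPs, and keeps the cross terms I would lose by adding eight individual offsets. The lowest score goes first.

I cannot claim field validation for this choice. I will therefore also rank by squared Euclidean distance and by a joint fit of environmental components covering about 95% of variance, then redo everything without each population in turn. Friday's report will flag ponds that move around and explain that the scores are not chances of success.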